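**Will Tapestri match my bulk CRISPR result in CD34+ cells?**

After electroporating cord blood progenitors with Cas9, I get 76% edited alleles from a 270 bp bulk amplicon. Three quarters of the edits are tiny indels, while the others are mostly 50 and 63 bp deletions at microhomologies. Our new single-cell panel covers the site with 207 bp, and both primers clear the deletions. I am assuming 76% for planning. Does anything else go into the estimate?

**Best answer:** Deletion length does, and I would use 57% for now. Clearing the primers is not enough, because deletions above roughly 40 bp can go underreported in short single-cell amplicons. Yours leave 157 and 144 bp, and anything below about 170 bp deserves suspicion. You might expect smaller products to win in PCR, but here they may end up with too few reads to pass the per-cell filters.

With bulk editing E = 0.76 and a long-deletion share L = 0.25, E × (1 − L) gives 57%, which is simply your small-indel frequency. A pipeline that omits missed alleles would report about 0.57 / 0.81, or 70%. Plan around the smaller number, although your cells are no less edited.

This rule rests on little data, so try both assays on a single batch first and compare indel sizes. If the long deletions come through, go back to 76%. If they alone are depleted, examine their raw junction reads, treat zygosity as uncertain, and test a longer amplicon that still reads across the cut.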